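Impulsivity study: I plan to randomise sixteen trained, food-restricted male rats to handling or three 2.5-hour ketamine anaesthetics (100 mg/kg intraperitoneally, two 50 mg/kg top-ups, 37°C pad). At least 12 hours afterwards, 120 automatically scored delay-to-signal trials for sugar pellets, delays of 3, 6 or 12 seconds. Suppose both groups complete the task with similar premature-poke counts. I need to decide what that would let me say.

Let's start with what a premature poke requires. The rat has to be awake, engaged and interested in sugar, and then fail to wait. If leftover ketamine dulled movement or appetite, we could see fewer pokes for reasons unrelated to self-control. With similar counts in both groups, the concern becomes that sedation has hidden a real rise in impulsivity.

How much would that take? We would need enough suppression to cancel the increase almost exactly, while leaving the rats able and willing to work through 120 trials. Each anaesthetic totals 200 mg/kg, which is substantial, but rats clear ketamine quickly, with a half-life of roughly an hour or two. Twelve hours covers many half-lives, and the warming pad guards against hypothermia slowing clearance. Norketamine may linger somewhat longer, but it is less potent. Task completion also argues directly against marked sedation or loss of appetite. We can show omissions and response latencies alongside the counts, but hidden cancellation is an unlikely explanation.

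Next, how much does similar tell us? With eight rats per group, the 95% interval on the difference will extend roughly one between-rat standard deviation either way. We could therefore argue against a large change while leaving a modest one open. The 12-second delay should put most pressure on waiting, so we should show the three delays separately as well as the total.

We could say that three ketamine anaesthetics produced no detectable change in premature responding in trained, food-restricted male rats tested at least 12 hours later, and that the animals remained able to perform the task. We would give the difference and its interval, and read it as evidence against a large, persisting effect on waiting impulsivity under this regimen. The claim would not extend to the first hours of recovery or to impulsive choice, which this task does not measure.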